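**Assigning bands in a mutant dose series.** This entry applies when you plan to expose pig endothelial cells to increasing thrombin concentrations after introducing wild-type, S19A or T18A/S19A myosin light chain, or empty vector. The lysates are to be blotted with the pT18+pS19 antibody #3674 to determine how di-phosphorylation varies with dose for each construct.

Run Phos-tag gels before quantifying the mutants. On blots, #3674 detects S19A phosphorylated at T18 only, and ordinary gels cannot distinguish that from two phosphates.

Probe one blot with #3674 and its twin for total light chain, whose forms ascend from zero to two phosphates. Identify endogenous bands from the vector lane. Expect the S19A signal at the one-phosphate level, and abandon that assignment if the same band persists in the vector or double-mutant lanes. Otherwise, report the signal at that level as a dose response of T18 mono-phosphorylation.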